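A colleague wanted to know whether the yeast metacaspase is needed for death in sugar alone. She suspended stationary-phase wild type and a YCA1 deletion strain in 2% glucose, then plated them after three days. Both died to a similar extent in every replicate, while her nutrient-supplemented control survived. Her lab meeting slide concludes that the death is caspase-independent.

The slide should say only that no protection was detected at 2% glucose. That dose, 110 mM, is roughly ten times what full killing may require, and it can hide about three logs of rescue despite sound replicates and controls. She should titrate wild type from 0 to 110 mM, since the threshold is poorly established across strains, and find the lowest fully lethal dose, probably near 10 mM. She should then compare log10(mutant survival / wild-type survival) there and at 110 mM, with confidence intervals, before judging YCA1 dispensable.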